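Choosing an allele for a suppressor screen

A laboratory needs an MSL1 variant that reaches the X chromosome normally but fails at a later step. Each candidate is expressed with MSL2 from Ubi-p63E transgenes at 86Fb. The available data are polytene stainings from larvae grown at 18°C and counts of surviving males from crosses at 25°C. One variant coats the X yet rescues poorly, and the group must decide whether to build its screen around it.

First repeat the staining on larvae grown at 25°C, beside a wild-type construct at equal copy number. MSL1 and MSL2 expressed this way are more abundant at 18°C, opposite to the GAL4/UAS trend. Extra protein may therefore have concealed weak binding, in which case the screen would target the wrong defect. The evidence covers one genotype at one site, so also blot your own salivary glands from both temperatures against a twofold dilution series. Choose this variant only if normal binding and poor rescue occur at the same temperature.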